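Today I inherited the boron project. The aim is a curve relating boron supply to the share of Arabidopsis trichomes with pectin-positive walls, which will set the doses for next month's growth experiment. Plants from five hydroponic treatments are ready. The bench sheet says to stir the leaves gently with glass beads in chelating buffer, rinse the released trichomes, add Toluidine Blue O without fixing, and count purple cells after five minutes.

I can't fit that curve to five-minute counts. Stirred trichomes mostly look pale that early despite containing pectin, probably because intact cells admit dye slowly. The quick colouring of vortexed trichomes doesn't carry over, so I might end up plotting damage against boron. I'll stir all treatments identically and stain for 60 minutes in 0.01% final dye, in closed tubes in the dark at room temperature. Since an hour is only a starting point, I'll check that the stained fraction has stopped rising by 120 minutes. Pale cells stay in my denominator.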